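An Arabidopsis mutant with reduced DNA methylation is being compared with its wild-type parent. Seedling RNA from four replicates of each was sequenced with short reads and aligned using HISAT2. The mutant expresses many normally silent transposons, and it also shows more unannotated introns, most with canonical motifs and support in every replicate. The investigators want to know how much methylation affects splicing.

The mutant transcribes more transposons, so it supplies more reads from near-identical neighboring sequences. Consider an unspliced read from copy A whose far end, through polymorphism, editing or error, better matches nearby copy B. HISAT2 can gain score by jumping from A to B and calling the gap an intron. Because the genome fixes the copies and their motifs, the mistake recurs across replicates. The test implemented in EASTR follows from this.

1. A jump between copies implies similar ends. Extract 100-base windows centered on both splice sites.
2. Copies diverge, so align the windows permissively. Use minimap2 with k-mer length 3, minimizer window 2, chaining score 25, match 3, mismatch penalty 4, gap opening 12/32 and extension 2/1. Retain junctions that yield no alignment.
3. Ambiguous placement implies alternative origins. With Bowtie2, count end-to-end genomic hits for each aligned segment's central 30 bases and for a hybrid joining the 15 exonic bases on either side.
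4. A clean jump lands at the corresponding position in B. Call similarity two-anchored if it covers at least seven bases on both sides of both sites, with start offsets below 14. Flag these cases when both segments map repeatedly or the hybrid maps contiguously.
5. Duplicated exons also produce similarity, but it is displaced. Among other junctions, spare those with offsets of at least 43 and no hybrid hit. Flag the rest only when both segments have about ten or more hits.
6. Remove alignments supporting flagged junctions before assembly, and screen the guide annotation, which may have inherited such errors.

This argument shows probable error, and experimental validation is scarce. Check that removals are mostly unannotated and score poorly with an independent splice predictor. Compare assemblies before and after, watching tandem gene families. Finally, report both genotypes' flagged fractions and recount distinct junctions. Only the surviving excess could reflect altered splicing.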